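A negative result is ambiguous whenever the signal asks more of a sample than the activity being tested.

A weak phosphate transporter may fail to restore growth to yeast lacking their own, probably because it must supply the cell's whole need before colonies appear. Providing a second phosphorus source for basal growth can reveal its contribution.

Likewise, a receptor chain can equip T cells to kill a tumour without making them measurably divide, possibly because division needs further stimulation. In both cases, waiting for growth hides a real function.

**Exercise**

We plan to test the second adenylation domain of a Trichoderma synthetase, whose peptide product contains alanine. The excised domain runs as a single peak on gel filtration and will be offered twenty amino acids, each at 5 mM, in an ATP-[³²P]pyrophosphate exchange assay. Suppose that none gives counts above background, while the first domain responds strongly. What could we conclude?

**Solution**

We could conclude only that this domain does not detectably exchange under these conditions. Labelling ATP requires the reverse reaction as well as activation, much as growth requires more than transport or recognition. An active domain can fail this test, probably through effective irreversibility, so calling it misfolded or excluding alanine would be premature.

Rather than supplementing the assay, as with the yeast, change the readout. Repeat the panel with hydroxylamine trapping, which captures the forward product. Incubate 10 µM enzyme with substrate, ATP, magnesium and 150 mM hydroxylamine for 16 hours at 30 °C. Add acidic ferric chloride and read at 540 nm against blanks.

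If alanine leads, a construct with its primed carrier domain should gain 71 Da. Supply only about two equivalents of alanine and ATP, because some domains add several residues and mask that shift.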